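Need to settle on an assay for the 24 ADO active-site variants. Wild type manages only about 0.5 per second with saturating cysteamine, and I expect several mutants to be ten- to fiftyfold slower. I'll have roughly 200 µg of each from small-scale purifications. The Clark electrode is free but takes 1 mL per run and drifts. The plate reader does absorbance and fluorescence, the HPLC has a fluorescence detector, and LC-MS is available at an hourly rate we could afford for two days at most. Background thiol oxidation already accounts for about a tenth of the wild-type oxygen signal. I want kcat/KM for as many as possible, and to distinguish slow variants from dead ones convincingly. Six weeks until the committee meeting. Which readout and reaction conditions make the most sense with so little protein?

I'd measure hypotaurine by fluorescence HPLC after OPA derivatization, which separates turnover from background disulfide formation.

1. Run 50 µL aerated reactions in HEPES, pH 7.5, at 25 °C with 1 mM TCEP. Avoid Tris and other amines.
2. Try 55% (v/v) glycerol, which raises mouse ADO's kcat/KM roughly sevenfold, apparently by favoring productive cysteamine binding. Other species and variants may respond differently, so match glycerol across comparisons and standards.
3. Start with 0.5 µM wild type (0.1 µM in glycerol) or 5 µM slow variants. Eight concentrations (0.25 to 20 mM cysteamine) in duplicate use about 120 µg at most.
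4. Quench three timepoints over 5 to 60 minutes in methanol, keeping product below 50 µM and conversion below 10%.
5. Derivatize immediately before injection, with OPA exceeding cysteamine.

Validate with wild type and spiked standards in week one, then screen everything at 10 mM, with and without glycerol, before running curves in one condition. Report inactive variants as upper limits against enzyme-free and iron-only blanks, saving LC-MS to confirm the weakest.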